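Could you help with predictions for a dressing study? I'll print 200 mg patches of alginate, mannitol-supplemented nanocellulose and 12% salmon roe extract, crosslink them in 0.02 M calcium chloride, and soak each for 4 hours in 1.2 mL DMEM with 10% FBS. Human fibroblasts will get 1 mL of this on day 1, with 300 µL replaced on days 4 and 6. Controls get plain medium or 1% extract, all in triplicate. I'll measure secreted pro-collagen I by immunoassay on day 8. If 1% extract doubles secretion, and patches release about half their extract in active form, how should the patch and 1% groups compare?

Calcium crosslinks alginate into a water-rich mesh that holds the nanocellulose while soluble components diffuse out. A 200 mg patch at 12% contains 24 mg of extract, so releasing half puts 12 mg into 1.2 mL. That is about 1%, or nearer 0.9% if you count the patch's own water, provided both percentages refer to the same extract stock. Replacing 300 µL with the corresponding medium on days 4 and 6 keeps the two exposures matched.

The carrier also releases some material, which would matter if it shifted collagen output on a scale approaching a doubling. Roughly 0.2 mL of gel holding 20 mM free calcium would add about 3 mM to DMEM's 1.8 mM, and less after rinsing. Mannitol, assuming a roughly isotonic ink, would dilute to a few tens of millimolar, similar to levels routinely used as osmotic controls. Fibroblasts generally tolerate both, and the polymers are fairly inert and mostly stay in the gel over four hours. These could nudge secretion, but are unlikely to mimic or cancel a twofold response.

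The patch and 1% groups should therefore give similar pro-collagen I concentrations on day 8, both around twice the plain-medium value. The partial medium changes remove the same fraction of accumulated protein from every well, preserving that comparison. The patch group might fall slightly lower because of its marginally smaller dose, but triplicates probably won't resolve the gap.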